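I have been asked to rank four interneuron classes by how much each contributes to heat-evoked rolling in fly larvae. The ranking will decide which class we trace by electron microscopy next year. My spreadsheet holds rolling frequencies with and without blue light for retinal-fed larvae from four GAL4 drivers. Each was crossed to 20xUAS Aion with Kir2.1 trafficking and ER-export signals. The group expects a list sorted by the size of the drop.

Sorting those drops assumes that every unlit group was normal, and I cannot tell that from this sheet. Aion with these signals can impair behavior at 20xUAS before any activation. A strongly driven, important class might have little rolling left to lose and land last, even with a significant light effect.

So I first need driver-only and effector-only larvae tested beside each unlit, retinal-fed cross. Where a cross differs, I will eliminate light leaks, close the channel with 595 nm light, and test again. If it stays abnormal, I will repeat it with 5xUAS Aion at the same landing site.

I would have started there with this protein, although for KCR1 I would start with the validated 20xUAS lines. Five copies are known to suffice for Aion in only one neuron type, and a weak driver may need more. I will therefore check inhibition against GtACR1 under each driver.

A class enters my ranking only when its line has a normal baseline, silences adequately, and recovers after closing.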